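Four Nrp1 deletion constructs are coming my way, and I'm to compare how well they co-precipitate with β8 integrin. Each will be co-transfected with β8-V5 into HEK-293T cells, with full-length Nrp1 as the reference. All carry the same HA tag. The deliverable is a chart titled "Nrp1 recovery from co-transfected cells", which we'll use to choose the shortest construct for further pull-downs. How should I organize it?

These bands arise when the beads collect β8 from a dish expressing both proteins and some Nrp1 stays attached through the washes. The signal pools whatever complexes survive, wherever they formed.

Would I need mixed populations? I would if I were using a blank from integrin-only cells and Nrp1 neighbours to argue for cis-only binding. Under overexpression in this line, the neighbours' protein is detected only when the integrin cells also have Nrp1, though that hasn't been put into numbers or established for other pairs. But every construct here is co-transfected with the integrin, and my chart makes no claim about which cell contributes what. That problem doesn't touch this job.

I'll use equal lysate amounts, include a no-bait control, and blot inputs and precipitates for HA and V5. I'll divide precipitated HA by recovered V5 and compare with full-length Nrp1 across independent transfections, checking inputs so that poor expression isn't mistaken for poor association. I'll go ahead with the ordinary co-transfections and pick the shortest construct that is reliably recovered.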